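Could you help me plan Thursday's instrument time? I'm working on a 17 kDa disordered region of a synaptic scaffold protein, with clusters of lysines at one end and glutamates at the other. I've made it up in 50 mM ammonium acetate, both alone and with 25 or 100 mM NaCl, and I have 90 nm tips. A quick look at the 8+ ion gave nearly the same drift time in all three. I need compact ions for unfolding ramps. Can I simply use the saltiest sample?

I would make a fourth sample, in 20 mM ammonium acetate alone, and expect to use that one. Summing over all ions with I = ½Σcᵢzᵢ², your existing samples have ionic strengths of 50, 75 and 150 mM. Each increase should further shield the lysines from the glutamates, letting the chain spread out and take up more charge when sprayed. Attached sodium won't pull it back appreciably.

The steady 8+ drift time is weak reassurance, since molecules can leave that state for higher ones without moving its peak.

On Thursday morning, acquire all charge states for the four samples in replicate, keeping tip size and mild source conditions identical. Give each cross section distribution unit area, weight it by its state's intensity fraction, and sum. Shifts in the mean on the order of ten percent are plausible.

This expectation has a small evidence base, so also compare adduct counts within a state. Unchanged cross sections point to a solution effect.

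In the afternoon, take the sample with the largest compact fraction and ramp a bright, low-charge ion with compact mobility.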